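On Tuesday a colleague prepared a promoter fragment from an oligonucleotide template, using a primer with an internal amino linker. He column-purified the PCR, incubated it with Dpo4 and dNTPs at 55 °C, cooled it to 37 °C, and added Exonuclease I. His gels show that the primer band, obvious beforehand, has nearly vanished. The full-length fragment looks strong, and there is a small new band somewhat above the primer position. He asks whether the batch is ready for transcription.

A primer band can fade through extension as well as digestion. Dpo4 stays active at 37 °C, where primers can pair through short matches, so his new band is probably primer dimer. Because dimers are double-stranded, extra Exonuclease I is unlikely to clear them.

He should gel-purify this batch or remake it, this time removing polymerase and dNTPs on a column straight after the 55 °C step, then digesting in fresh magnesium-containing buffer. Skipping that column is appropriate only when a sensitively stained denaturing gel finds no primers after PCR.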